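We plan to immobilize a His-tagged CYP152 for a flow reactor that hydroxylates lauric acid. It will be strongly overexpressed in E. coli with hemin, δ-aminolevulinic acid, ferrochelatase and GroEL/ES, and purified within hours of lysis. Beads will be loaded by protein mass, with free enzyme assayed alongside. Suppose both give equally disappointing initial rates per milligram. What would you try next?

Damage from immobilization is the usual suspect, but it couldn't explain equally slow free enzyme. What both assays share is a stock measured by mass, although its activity depends on a bound cofactor. Overproducing cells can deliver soluble protein without that component, and it adds weight while catalyzing nothing.

For reasons still unclear, a CYP152 from even your enriched culture may be only 40–55% filled with heme. Half your bead capacity could go to idle protein, and you might reject a serviceable catalyst.

Check heme per enzyme by pyridine hemochromagen and Bradford. If it's already high, look elsewhere. If it's low, give the next lysate time with hemin before purifying. Clear it using 0.1% polyethylenimine and centrifugation, add hemin at 2% of the total protein mass, and incubate for 16 hours. Then spin, run Ni-NTA and desalt. Occupancy should approach 75%, with about half again as much holoenzyme. A matching gain in activity isn't established, so compare with an untreated portion before loading the beads.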